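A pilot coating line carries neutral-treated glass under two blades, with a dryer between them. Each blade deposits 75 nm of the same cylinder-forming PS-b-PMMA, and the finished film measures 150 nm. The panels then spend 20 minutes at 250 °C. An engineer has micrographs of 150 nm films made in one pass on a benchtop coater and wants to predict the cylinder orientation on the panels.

Base the prediction on an annealed 75 nm coat.

**1. Why might the benchtop micrographs mislead?**
Additive thickness suggests that the first coat survives. Each layer apparently forms domains before the boundary heals, selecting an orientation that can outlast the bake.

**2. What if the thin coat forms vertical cylinders?**
Expect both layers to do so, line up, and fuse into continuous cylinders.

**3. How is that checked?**
Compare cross-sections of identically annealed one-pass and two-pass 150 nm films. Separate ordering is only inferred, and a buried boundary differs from a substrate.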